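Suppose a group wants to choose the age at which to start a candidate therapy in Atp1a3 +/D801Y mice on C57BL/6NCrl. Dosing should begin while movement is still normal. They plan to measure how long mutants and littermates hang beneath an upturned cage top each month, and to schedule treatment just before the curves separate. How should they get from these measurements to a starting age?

Begin with what generates a hang time. The clock runs until the last hold fails or the trial ends. A mouse that climbs freely and one that stays anchored can therefore earn the same number.

These mutants move less than wild types and sometimes hook their hind paws and wrap their tails, probably helping themselves stay on. Their grid times do not differ significantly, yet they fall far sooner from a thin rod. It follows that overlapping curves cannot identify a period of normal movement, and supposedly preventive dosing could start in impaired animals.

Each age therefore needs two additions. First, recover what the clock discards by scoring movement, hooking and wrapping on video. Second, test the same mice, rested and in balanced order, on a 3 mm metal rod, 36 inches long, mounted between posts 24 inches above padding. Record falls, hindlimb lifting and travel over three trials capped at 60 seconds. Reaching a post counts as success.

Earlier falls than littermates indicate impairment, though not necessarily weakness. Start dosing before the first deficit on either task, and if the youngest mice already show one, assess younger animals before fixing the schedule.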